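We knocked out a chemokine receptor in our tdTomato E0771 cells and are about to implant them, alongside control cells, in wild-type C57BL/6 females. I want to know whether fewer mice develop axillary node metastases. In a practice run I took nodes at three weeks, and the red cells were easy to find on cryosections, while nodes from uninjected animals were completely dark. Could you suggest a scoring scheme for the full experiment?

Most people would count tdTomato-positive, CD45-negative cells, but that includes follicular dendritic cells, which hold tumour-derived reporter even in metastasis-free nodes. This could hide your knockout's effect, and uninjected animals cannot expose it.

Harvest at equal primary size, logging weight and day. Cut fixed, frozen nodes at three or more spaced levels. Most importantly, add CD21/35 and IgD to DAPI and native tdTomato, then disregard the red meshwork on CD21/35-bright networks within follicles. Use CD169 and LYVE-1 on adjacent sections to recognise macrophages and lymphatics, and disregard macrophage granules too.

Have a blinded colleague accept only intact, nucleated cells filled with reporter and negative for these markers, taking z-stacks beside follicles. Don't reject cells for podoplanin, which metastases can switch on. Apply a predetermined cutoff per mouse, and report burden as 100 × total confirmed tumour area / total node area.

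The supporting evidence is limited to one model, so record the excluded network area in yours and recheck follicle-only positives.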